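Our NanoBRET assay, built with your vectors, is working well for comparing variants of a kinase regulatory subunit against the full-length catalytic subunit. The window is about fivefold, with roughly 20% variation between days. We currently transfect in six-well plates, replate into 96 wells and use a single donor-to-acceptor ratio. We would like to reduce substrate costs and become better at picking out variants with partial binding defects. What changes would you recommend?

The most useful change is to replace the single ratio with a short acceptor titration, and pay for the extra wells by moving to 384-well plates. A large acceptor excess gives a good window but can drive weakened variants close to saturation, so they look normal.

For better discrimination, I would do the following.

- Hold donor DNA low and constant, and try acceptor-to-donor ratios of about 1, 3, 10, 30 and 100, plus donor alone, balancing total DNA with carrier. Start with wild type, a nonbinder and, ideally, a known partial mutant.
- Choose one or two ratios giving roughly half-maximal wild-type signal for routine screening. Reserve full curves for interesting variants, where a shift towards higher acceptor levels suggests weaker binding. A changed plateau alone can reflect geometry.
- Check expression using donor luminescence and HaloTag ligand fluorescence or a blot, because an unstable variant can mimic a binding defect.
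- Subtract the no-ligand ratio, then normalise to wild type and the nonbinder on every plate. This should remove much of the daily variation. Use at least three independent transfections.
- If your subunits touch at more than one site, one intact contact may mask loss of another. Retest suspect variants that still look normal against catalytic subunits with one site disabled at a time, provided wild type still gives a usable signal.

There are also a few ways to save substrate.

- White 384-well plates at about 40 µl use roughly 60% less per well than 96-well plates at 100 µl. Start with about 8,000 cells per well, and keep the six-well transfections, since replating evens out the replicates.
- Compare the recommended substrate concentration with twofold and fourfold dilutions. The ratio tolerates lower light output until the acceptor channel becomes noisy, so judge by replicate scatter with your dimmest variant. Dilution departs from the standard protocol, so also check that the signal lasts through the read.
- Prepare only what you need, and read at a consistent time, within about ten minutes of addition.

If your reader struggles with 384 wells, half-area 96-well plates give much of the saving. Run one plate in the old and new formats side by side before switching.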